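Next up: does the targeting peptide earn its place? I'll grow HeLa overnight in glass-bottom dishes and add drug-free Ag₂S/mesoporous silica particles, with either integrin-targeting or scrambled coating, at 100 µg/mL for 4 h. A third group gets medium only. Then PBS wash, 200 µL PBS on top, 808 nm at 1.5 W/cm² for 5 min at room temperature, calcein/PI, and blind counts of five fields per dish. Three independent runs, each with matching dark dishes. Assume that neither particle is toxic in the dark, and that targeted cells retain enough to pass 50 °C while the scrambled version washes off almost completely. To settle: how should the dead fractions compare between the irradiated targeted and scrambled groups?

At 1.5 W/cm² on only 200 µL, could the beam kill cells by itself? Water absorbs weakly at 808 nm, roughly 2% per centimetre, which gives about 2 °C of warming in 5 min even with no heat loss. HeLa cells are unpigmented and start at room temperature, so that is harmless. Both particle groups get the same light anyway, and the irradiated medium-only dishes cover it.

The targeted group should therefore have a much higher dead fraction. Minutes above 50 °C should leave most cells within the spot PI-positive, while scrambled dishes stay calcein-positive, close to the medium-only and dark controls. That gap would mean the peptide earns its place by retaining particles.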